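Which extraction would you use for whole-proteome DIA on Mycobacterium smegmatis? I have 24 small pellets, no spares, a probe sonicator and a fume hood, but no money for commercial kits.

I would use hot SDS and probe sonication, followed by acetone precipitation. It copes with the mycobacterial envelope, recovers membrane proteins and needs only ordinary reagents. With no spares, first grow a throwaway culture if you can, and take a similar pellet right through to an injection.

If the pellets still carry albumin supplement or Tween, wash them two or three times in cold PBS. Resuspend each in 200 to 300 µL of 4% SDS, 100 mM Tris pH 8.5, and heat at 95 °C for ten minutes. Sonicate with a microtip at about 30% amplitude for three minutes of total on time, ten seconds on and twenty off, keeping the tip submerged to avoid foam. Heat again, spin at 16,000 g for ten minutes at room temperature and measure protein by BCA. Keep the debris so you can re-extract if the yield is poor.

Take 50 µg and freeze the rest as your insurance. Reduce and alkylate with 10 mM TCEP and 40 mM chloroacetamide for five minutes at 95 °C. Cool, add NaCl to 100 mM and four volumes of acetone, leave for 30 minutes, spin, and wash twice with 80% acetone. Without overdrying, resuspend in 1% sodium deoxycholate in 100 mM Tris pH 8.5, and digest overnight at 37 °C with trypsin at 1:50. Acidify to 1% TFA, spin out the deoxycholate and desalt on homemade C18 StageTips.

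If yields are below about 20 µg, use SP3 for the cleanup, since tiny precipitates are easily lost and the beads cost little per sample. If the practice pellet lyses poorly, borrow a bead beater and use 0.1 mm zirconia beads. Heated TFA extraction (SPEED) in your hood is a cheap, quicker alternative, but I would choose it only after it matched SDS on practice pellets. Judge that by peptide identifications, since a normal protein yield can hide poor coverage.

Process the 24 in randomised order, with groups balanced across any batches, rinse the probe between samples, and pool a little of each digest for QC injections.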